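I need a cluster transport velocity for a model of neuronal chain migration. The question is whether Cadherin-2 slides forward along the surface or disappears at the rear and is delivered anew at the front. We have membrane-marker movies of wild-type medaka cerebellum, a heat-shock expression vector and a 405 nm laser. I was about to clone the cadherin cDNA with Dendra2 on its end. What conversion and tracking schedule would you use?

Your velocity will only be useful if labeled cells still move, and that depends chiefly on the clone. Adding intact cadherin to the native supply can halt them. Trimming the ectodomain while sparing the tail invites the same outcome, since that is how dominant negatives are built.

Join the signal peptide, prodomain and EC1 directly to EC5, omitting EC2–EC4. Continue through the membrane span and its few trailing charged residues, then let Dendra2 replace the remaining tail. The product should accompany native cadherin without competing for catenins.

Experience is confined to a little imaging in zebrafish granule cells. In medaka, establish that it overlaps and co-precipitates with full-length cadherin bearing another tag. Check that strong expressers depart, form chains and hold normal speed and course, using unlabeled neighbors and a dominant negative as benchmarks.

Heat-shock near migration onset. Convert a small rear patch, confirmed as surface by counterstaining, and image every minute or two through a whole step, allowing about an hour. Calculate velocity as patch displacement minus cell displacement, divided by elapsed time. Continuous forward surface movement supports sliding.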